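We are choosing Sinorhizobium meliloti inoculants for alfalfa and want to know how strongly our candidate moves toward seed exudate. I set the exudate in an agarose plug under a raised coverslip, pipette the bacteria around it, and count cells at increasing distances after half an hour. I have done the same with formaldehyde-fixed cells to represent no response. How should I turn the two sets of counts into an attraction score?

Score against live swimmers around a buffer-only plug, adding a swimming mutant unresponsive to the exudate if available. Fixed cells may leave an empty band before reaching a plateau, probably because pipetting leaves stagnant liquid that only swimmers cross quickly. That denominator would inflate your score.

At thirty minutes, count 10 µm bands from the gel edge, normalize each profile to its distant plateau, and divide the exudate profile by the swimming control. The evidence comes from E. coli, so check whether your fixed cells leave an immediate gap around plain agarose.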